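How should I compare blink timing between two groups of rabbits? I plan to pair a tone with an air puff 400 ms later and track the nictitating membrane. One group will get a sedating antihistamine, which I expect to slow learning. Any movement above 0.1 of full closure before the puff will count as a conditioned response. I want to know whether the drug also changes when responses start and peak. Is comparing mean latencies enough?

**Best answer:** Your latencies come from whatever crosses the threshold. In mice, anecdote suggests that 0.1 lets small, random movements through, and whether rabbits behave similarly needs checking. Such movements might make slow learners look mistimed in a comparison of means.

Plot amplitude against latency for each group, then fit onset and peak latency with and without each trial's amplitude as a covariate. The adjusted answer should match what you see among large, similarly sized responses.

Adjustment could also conceal a true deficit if small movements are immature learned responses. So run your unchanged detector on stimulus-free stretches that were never screened for stillness. Divide that detection rate by the cued rate to approximate each group's false share. If it is high, try a stricter threshold. That may not help, so verify that stimulus-free detections drop and enough treated responses remain.

If the fits agree, your plan stands. If they disagree and false detections are rare, keep the unadjusted fit. If treated rabbits have the larger false share and adjustment narrows the gap, lead with the adjusted fit and show both.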